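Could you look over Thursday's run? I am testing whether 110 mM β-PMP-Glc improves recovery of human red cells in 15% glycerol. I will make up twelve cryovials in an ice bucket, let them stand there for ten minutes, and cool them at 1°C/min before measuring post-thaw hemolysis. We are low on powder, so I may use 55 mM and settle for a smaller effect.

The ice bucket is what worries me. Ten minutes there can leave treated cells 10–20 percentage points behind glycerol alone, although 5–10 minutes at room temperature should put them ahead. Give each vial ten minutes on the bench, staggering your additions, and treat the controls identically. Run fewer vials at 110 mM if powder is scarce, because 55 mM can turn the gain into a loss. This timing has little independent support, so when you restock, check 0, 5, 10 and 30 minutes at both temperatures with paired controls.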